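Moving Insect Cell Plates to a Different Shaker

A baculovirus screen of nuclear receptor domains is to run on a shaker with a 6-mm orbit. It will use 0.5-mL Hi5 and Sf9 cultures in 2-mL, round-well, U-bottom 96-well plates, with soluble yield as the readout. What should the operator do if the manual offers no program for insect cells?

Try 850 rpm first. On a 3-mm orbit, these plates work at 1,200 rpm, and slower shaking can let Hi5 and infected Sf9 settle. The speed with equal acceleration is 1,200 × √(3/d), where d is the orbit diameter in millimeters, which gives about 850 rpm here.

That conversion is only a starting point, so test it with the cells at risk. Healthy Sf9 are a poor stand-in, since they have not undergone the swelling that makes cells sink faster.

1. From shared master mixes, fill a few wells each with Hi5 and infected Sf9 in two plates.
2. Shake one at 850 rpm on the new instrument and the other at 1,200 rpm on a 3-mm orbit for 48-72 hours.
3. Count cells in the upper liquid immediately after stopping, then resuspend and recount. A higher second count indicates settling.
4. Compare growth, viability and yield, because suspended cells could still lack oxygen.

If the cells stay suspended and perform as well, use 850 rpm before and after infection. If the reference does better, run the screen on the 3-mm shaker at 1,200 rpm.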